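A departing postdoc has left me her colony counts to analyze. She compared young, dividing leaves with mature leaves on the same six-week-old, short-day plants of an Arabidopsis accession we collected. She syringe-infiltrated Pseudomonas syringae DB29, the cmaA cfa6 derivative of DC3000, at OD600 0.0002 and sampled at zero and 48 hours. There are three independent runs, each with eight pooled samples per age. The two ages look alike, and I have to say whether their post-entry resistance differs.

Similar counts would make me hesitate if they came from wild-type DC3000. That strain can level out a real difference between leaf ages, probably because its coronatine suppresses salicylic acid defenses. But DB29 carries mutations that block coronatine synthesis. That source of masking is absent, so I can do the ordinary comparison with the data I have.

First, I'll confirm the leaf staging in her notebook. Both classes should be adult leaves beyond leaf ten, with the young ones still dividing over more than half their area and the mature ones full-sized and not senescent.

Second, I'll convert colonies to CFU/cm². That means multiplying by the dilution factor and extract volume, then dividing by the plated volume and total disc area. I'll take log₁₀ of each value and treat each pool as one observation.

Third, I'll check that the day-zero values match between ages, since unequal delivery would distort the final comparison.

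Fourth, I'll fit the 48-hour values with age as the factor of interest and run as a block, accounting for pools taken from the same plants. From that I'll get the young mean minus the mature mean and its 95% confidence interval. I'll also plot the runs separately to see whether they agree.

Fifth, I'll read the interval as usual. If it lies above zero, young leaves are less resistant, and if it lies below, they are more resistant. If it sits tightly around zero, any difference is small. If it spans zero and is wide, we need more replication.

Finally, I'll report the result for this accession, strain and growth regime. Findings on leaf age are mixed across labs, so consistency among our own runs is the check that matters. If they agree on a narrow interval around zero, I'll write that post-entry resistance was similar.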